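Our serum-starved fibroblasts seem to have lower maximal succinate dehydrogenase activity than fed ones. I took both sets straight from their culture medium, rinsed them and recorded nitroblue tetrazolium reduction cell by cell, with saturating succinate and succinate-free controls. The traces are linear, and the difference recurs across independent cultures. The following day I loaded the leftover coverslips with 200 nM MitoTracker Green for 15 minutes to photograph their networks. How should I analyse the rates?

Best answer: Most people would simply compare the blank-corrected slopes, and that is right here. MitoTracker Green becomes a concern when cells receive it before the enzyme assay, because it can reduce their activity even after rinsing. You stained only spare coverslips, a day after recording the rates.

Fit each linear stretch, subtract its succinate-free control and calculate (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm), where OD is optical density. Compare starved and fed groups using independent cultures as replicates. You can interpret the difference as a change in enzyme capacity under assay conditions.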